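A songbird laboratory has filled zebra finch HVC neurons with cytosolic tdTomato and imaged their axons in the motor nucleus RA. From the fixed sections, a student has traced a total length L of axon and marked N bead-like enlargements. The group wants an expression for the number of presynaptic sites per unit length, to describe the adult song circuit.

Let the traced axons carry B presynaptic sites. The fluorophore reports cytoplasmic volume, so a site gets marked only where the axon visibly widens. If a fraction s of sites is detected this way, they contribute sB marks.

Axons also widen around mitochondria and at empty thickenings. If a fraction p of all marks is synaptic, the synaptic marks number pN.

These expressions count the same objects, so sB = pN, and

B/L = pN/(sL).

Thus N/L is right only when p equals s, which nothing guarantees. A second scorer sees the same misleading shapes, and a stricter size cutoff may raise p while lowering s.

To obtain the fractions, relocate the imaged axons in volume electron microscopy. Inspect each marked enlargement for p, and search the intervening shafts as well for s. Propagate both uncertainties, and resample birds for sampling error.

Mouse evidence is mixed, with anywhere from roughly two thirds to nearly all swellings being synaptic, so finches need their own check. Until then, present N/L as varicosity density, alongside a sensitivity range calculated from explicitly assumed values of p and s.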